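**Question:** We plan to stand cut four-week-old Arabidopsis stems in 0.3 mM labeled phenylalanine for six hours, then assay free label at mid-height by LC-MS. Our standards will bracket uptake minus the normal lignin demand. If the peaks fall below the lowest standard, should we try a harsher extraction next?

**Best answer:** Your expected value is a remainder, and remainders swell with every process left out of the calculation. Prussian Blue particles likewise seem too degraded if all their fading in buffer is called decomposition, since some is a reversible pH effect. You are counting all untraced label as free phenylalanine, so a sound extraction would look poor.

Free label above the first 2 cm runs 20–30 times below the basal level, although native pools are uniform. The lignifying base probably captures it, and feeding appears to raise consumption beyond your allowance. Recalibrate first. Assay consecutive, rinsed 2 cm segments, and center upper-stem standards near one-twentieth of the basal value. For a base at 70 nmol/g, span about 0.2–100 nmol/g.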